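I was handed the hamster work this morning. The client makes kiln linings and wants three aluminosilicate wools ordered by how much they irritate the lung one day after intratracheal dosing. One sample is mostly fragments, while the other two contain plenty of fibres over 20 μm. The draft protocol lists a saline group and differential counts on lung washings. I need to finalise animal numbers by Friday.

What would a small count tell me? It might mean little inflammation, or perhaps cells stuck in congested tissue. With fibres this long, I could get the order upside down. I have little evidence on whether that happens in hamsters, so I need to look.

I'll add identically dosed animals to each group for next-day histology without washing. I'll code the slides and score infiltrates, thickened interstitium and early granulomas across all lobes. My ranking will use scores and counts together, with conflicts marked unresolved. A wool earns the description "mild" only if both are low.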